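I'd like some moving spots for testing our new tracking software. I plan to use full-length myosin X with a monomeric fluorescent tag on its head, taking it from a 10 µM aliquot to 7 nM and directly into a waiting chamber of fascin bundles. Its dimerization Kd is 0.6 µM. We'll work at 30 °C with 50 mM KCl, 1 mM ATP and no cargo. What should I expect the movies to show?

The answer turns on how soon you look after changing the concentration. A mixture does not jump to its new equilibrium. Pairs formed while it was concentrated disappear at their own dissociation rate, and two proteins with identical Kd values can differ enormously in that rate.

Here the aliquot is about 84% dimeric, while the equilibrium value in the chamber is 2%. Your first frames could therefore hold up to forty times more dimers than the standard calculation allows. Anyone relying on it would forecast nearly motionless movies and send you off to find another motor. An off-rate worked out from a typical on-rate is too uncertain to back that forecast, and autoinhibition need not silence every molecule.

Expect enough runs to test your software. Native myosin X handled this way walks without cargo or an added dimerization domain, probably because stock dimers persist, although their number and lifetime haven't been measured. On bundles under your conditions, runs average about 660 nm/s over 2 µm, so each lasts roughly three seconds.

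Record at 5–10 frames per second for a few minutes, starting as soon as the sample is in. Leave the aliquot at 10 µM between movies, and dilute from it again only when the next chamber is ready.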